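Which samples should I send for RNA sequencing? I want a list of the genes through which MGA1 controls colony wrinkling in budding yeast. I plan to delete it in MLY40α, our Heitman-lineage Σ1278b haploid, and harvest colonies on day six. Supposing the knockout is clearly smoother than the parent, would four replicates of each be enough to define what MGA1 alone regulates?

**Best answer:** Change the parent before counting replicates. MLY40α has a premature stop in RIM15, so your knockout would effectively lack two genes. In haploids of this lineage, RIM15 loss strengthens the otherwise faint or invisible smoothing caused by deleting MGA1. How far that carries over to transcripts is unsettled, but you would be profiling a double mutant's colonies, however well matched the control.

Delete MGA1 in MLY41a, which has intact RIM15. Send that knockout and MLY41a itself for sequencing, so that every sample is a MATa haploid.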